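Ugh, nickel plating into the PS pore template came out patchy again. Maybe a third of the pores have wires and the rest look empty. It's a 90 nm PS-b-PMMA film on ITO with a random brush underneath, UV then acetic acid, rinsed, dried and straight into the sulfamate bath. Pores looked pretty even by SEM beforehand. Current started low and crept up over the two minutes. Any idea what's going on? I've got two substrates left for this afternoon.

My best bet is trapped air. Dried polystyrene pores wet poorly in sulfamate, and the creeping current fits pores gradually filling, although nucleation can look similar.

- Poor wetting is fixed by soaking in ethanol or isopropanol for a minute or two, exchanging into water and transferring to the bath without letting the surface dry.
- Brush or PMMA residue may insulate the pore floors. About 5 to 10 seconds of gentle oxygen RIE, removing roughly 5 to 10 nm, should clear it and also help wetting.
- Nickel nucleates unevenly on ITO. Try a pulse of under a second, about 200 mV more negative than usual, before normal growth. Avoid going much further, as you can reduce the ITO and make hydrogen.
- Some cylinders may not span the 90 nm film, which top-down SEM won't reveal. That would need a new film, nearer 40 to 50 nm thick.

With only two substrates, I'd give the first both the plasma and the prewet, leaving the plating settings unchanged. A higher starting current is a good sign that more pores are connected. If it stays patchy, use a slightly longer plasma and the pulse on the second.

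Cleave the failed sample first if you can get SEM time. Some apparently empty pores may hold short wires, which would point to late wetting or nucleation.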